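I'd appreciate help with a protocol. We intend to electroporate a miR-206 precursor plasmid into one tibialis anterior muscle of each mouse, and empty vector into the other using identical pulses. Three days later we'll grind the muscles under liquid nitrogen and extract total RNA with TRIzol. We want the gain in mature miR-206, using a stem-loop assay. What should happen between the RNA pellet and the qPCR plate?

Injury can itself change muscle miRNAs, but your other leg receives the same pulses and controls for it.

The legs differ in another way: one is given a large supply of material containing the sequence you'll assay. Whenever the thing delivered resembles the thing produced, leftover delivery can be scored as production. Nor can you catch it by skipping a processing step, if the leftovers become visible through that very step.

Plasmid remaining in the muscle can follow the RNA into your pellet. It would enlarge the difference between legs, so that poor expression might pass for success. I'm extrapolating from transfected cells and a handful of assays, so you will need to test whether it matters in muscle.

Build the protocol around the fact that stem-loop assays, even those with hydrolysis probes, can detect the DNA that encodes a precursor. The bulk of that signal is RT-dependent, probably because the enzyme works on DNA as well. Don't accept a clean no-RT control as clearance.

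Mix 5 µg of RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor in 20 µL. After an hour at 37°C, add EDTA to 5 mM, heat for 10 minutes at 75°C and put it on ice. Requantify, dilute to 2 ng/µL and use 5 µL per 15 µL reverse transcription. Run matched mock digests from several muscles. If plasmid is interfering, those should show more miR-206, relative to your reference, than their digested partners.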